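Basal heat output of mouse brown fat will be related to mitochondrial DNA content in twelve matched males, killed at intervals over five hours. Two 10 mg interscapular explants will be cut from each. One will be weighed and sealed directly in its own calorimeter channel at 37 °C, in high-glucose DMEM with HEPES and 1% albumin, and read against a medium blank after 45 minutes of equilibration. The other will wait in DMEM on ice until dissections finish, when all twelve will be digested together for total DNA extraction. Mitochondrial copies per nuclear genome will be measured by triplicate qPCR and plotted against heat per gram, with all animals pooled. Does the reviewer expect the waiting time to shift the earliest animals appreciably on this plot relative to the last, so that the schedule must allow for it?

The wait applies to only one axis of the plot. Each calorimetry explant enters its own channel directly and is read after the same equilibration, so the first animal's tissue is as fresh as the last animal's when heat is measured. Any storage effect must therefore act on the ratio of mitochondrial to nuclear DNA in the second explant, over at most about five hours on ice.

For that ratio to move, one genome must be made or lost faster than the other. Mitochondrial DNA replication and the disposal of mitochondria both depend on enzymes and energy, and both nearly stop close to 0 °C. Cold does stimulate mitochondrial production in the brown fat of a living mouse, but that response is driven by sympathetic nerves and develops over days in warm tissue. A chilled explant cannot mount it.

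Degradation is also slow in intact tissue on ice, and qPCR targets are short enough to tolerate occasional strand breaks. Mitochondria may swell or lose respiratory function, which would matter if they were being isolated or assayed. Here the whole explant is digested, so damaged organelles still contribute their genomes. Water uptake cannot distort a ratio of two DNA targets, and the mass used for heat output comes from the fresh piece. Any residual drift should be well below ordinary qPCR scatter, in which a fifth of a cycle already represents about fifteen percent.

Time of day does differ among the animals, and brown fat activity has a daily rhythm. However, the explants are cut off from their nerve supply and equilibrated in identical medium, which should reduce that influence on basal heat. A small intrinsic rhythm may persist, but it would not arise from the wait, and digesting samples sooner would do nothing about it. Separate digestions would meanwhile sacrifice the consistency of one batch.

No appreciable shift from waiting is expected, and confidence in that judgment is high. The schedule can stand as proposed, with all twelve animals pooled.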